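Allele counts from bulk RNA sequencing are meant to reveal what fraction of cells use each X chromosome. Some samples, however, have uneven counts on other chromosomes as well, perhaps because they mix material from different individuals. Taken at face value, they appear to favour one X more than they do.

Electrode grids are meant to time waves crossing the brain. Coarse grids overestimate the speed of convoluted waves, probably because opposing local gradients cancel, so the more convoluted condition can seem faster. The mechanisms differ, but both estimates are raised by a quality that nobody set out to measure.

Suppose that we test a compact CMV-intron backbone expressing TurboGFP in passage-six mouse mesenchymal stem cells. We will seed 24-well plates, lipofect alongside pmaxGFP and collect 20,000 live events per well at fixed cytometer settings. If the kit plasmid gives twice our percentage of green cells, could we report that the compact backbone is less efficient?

Percent green is our estimate, and reporter brightness corresponds to the general imbalance or the wave shape. Fixed settings offer no more protection than a shared grid, because dimmer expressers still sink into autofluorescence. The direction has to be known from experience: pmaxGFP loses brightness and positives when its reporter is replaced by the closely related TurboGFP, possibly because TurboGFP forms no stable aggregates. Our report could thus fault the backbone for its insert. No standard correction factor exists, so measure the contribution directly.

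1. Call our vector A. Clone its exact reporter and translation start context into pmax to make B, and keep pmaxGFP as C.
2. Transfect equimolar amounts on several days, including a nonfluorescent plasmid for gating.
3. Calculate within-day ratios for percentage and intensity.
4. Report B/C as the reporter effect, and base any claim about the backbone on A/B.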